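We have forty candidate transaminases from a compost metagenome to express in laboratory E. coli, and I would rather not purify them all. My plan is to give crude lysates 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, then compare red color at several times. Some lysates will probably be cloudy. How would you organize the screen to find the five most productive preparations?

Simply mixing and reading would lump cell debris together with suspended red precipitate. I would clarify the lysates, match their total protein, and collect the color on the seal.

Close the 200 µL reactions with clear adhesive film and shake them bottom up at 600 rpm and 37 °C. The precipitate forms a transparent coating on the film. Turn the plate over for each 440 nm reading, average nine points per well, and invert it again. That film holds your result, so it must never be swapped.

Include empty-vector lysate blanks and pyruvate standards allowed 24 hours to react fully. Expect an approximately straight calibration from 0.1 to 1.0 mM, and quantify only there.

Gelled galactomannan keeps part of its color off the film, which is reason to test a viscous lysate too. Sacrifice a duplicate plate at the endpoint, and read its peeled, rinsed film separately from its liquid, correcting both with blanks. Should lysates retain much more color than standards, calibrate in lysate and check yields by HPLC. Otherwise, apply the ordinary curve after blank subtraction and purify the top five.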